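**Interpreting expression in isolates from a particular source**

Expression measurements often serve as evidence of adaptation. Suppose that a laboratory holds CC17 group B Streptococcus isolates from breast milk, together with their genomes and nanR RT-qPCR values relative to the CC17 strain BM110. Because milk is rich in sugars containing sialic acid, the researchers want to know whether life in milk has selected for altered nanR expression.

Higher expression than BM110 is expected without any adaptation. Roughly 90% of CC17 isolates carry SagCOH1II, a restriction-modification system that obstructs transformation and raises nanR transcription through methylation. BM110 lacks it, so the same absence makes the strain convenient to manipulate and atypically low. To assess adaptation, first identify intact systems in the genomes and confirm that carrier DNA resists an enzyme blocked by the methylation. Then compare milk carriers with CC17 carriers from other sources, treating isolates as replicates. A difference that disappears after this matching points to carriage.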